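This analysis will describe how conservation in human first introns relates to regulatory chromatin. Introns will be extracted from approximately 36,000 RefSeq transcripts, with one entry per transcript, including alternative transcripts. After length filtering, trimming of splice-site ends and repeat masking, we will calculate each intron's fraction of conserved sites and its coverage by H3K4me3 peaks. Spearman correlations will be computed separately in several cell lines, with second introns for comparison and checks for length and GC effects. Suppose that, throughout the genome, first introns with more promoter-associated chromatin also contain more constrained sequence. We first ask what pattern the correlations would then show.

We expect a positive Spearman correlation between conserved fraction and H3K4me3 coverage in first introns in each cell line. Its strength may vary and could be modest, since many introns will have little coverage and much constraint has other causes.

Shared introns will be counted more than once, but this should not change the reading. About 36,000 transcripts represent roughly 20,000 genes, so average duplication is around twofold or less. Repeated entries reweight real observations, and to erase or reverse a genome-wide trend, isoform-rich genes would have to dominate the data and behave very differently from the rest. With many thousands of distinct genes contributing, that is unlikely. Repeats do make nominal P values too small, so we will emphasise coefficients, with intervals bootstrapped by gene.

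A positive correlation that survives the length and GC checks will be read as an association between constraint and promoter-associated chromatin. Weaker correlations in second introns would indicate that it is concentrated in first introns, while similar ones would suggest that it extends further downstream.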